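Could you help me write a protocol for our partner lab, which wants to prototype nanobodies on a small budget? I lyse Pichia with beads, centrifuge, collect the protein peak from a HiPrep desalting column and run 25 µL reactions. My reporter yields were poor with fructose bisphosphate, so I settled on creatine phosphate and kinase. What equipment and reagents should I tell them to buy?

Make a batch without the HiPrep step and retest both fuels before sending a shopping list. Fructose bisphosphate relies on glycolysis, which your column probably deprives of small molecules. In crude Pichia lysate it can deliver around double the creatine phosphate yield, though the evidence is sparse.

Run each fuel at 20 mM with the same reporter, beside a desalted sample of that batch. Don't just add NAD and phosphate, as that seems ineffective and NAD can hurt crude reactions. If crude lysate with fructose bisphosphate matches your best, your partners need neither column nor kinase.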